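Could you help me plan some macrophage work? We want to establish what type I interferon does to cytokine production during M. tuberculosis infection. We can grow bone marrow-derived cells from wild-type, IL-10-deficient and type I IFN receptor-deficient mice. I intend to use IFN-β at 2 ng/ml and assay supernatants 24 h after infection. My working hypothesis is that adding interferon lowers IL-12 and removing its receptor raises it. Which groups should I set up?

The same dose of IFN-β can move IL-12p40 in opposite directions depending on when it is given. Near infection, it reduces p40 and TNF-α. With 8–12 h of pretreatment, it increases them, TNF-α more modestly. IL-10 is elevated in both cases, so a single hypothesis about adding interferon will not serve. I would organize the work this way.

First, write down a prediction for each schedule, with lower p40 at leads of 0–2 h and higher p40 at 8–12 h.

Second, start treatment at 12, 8, 4, 2 and 0 h before infection, giving each group an infected vehicle control. Infect all wells in one session and collect them in another. Either leave the IFN-β in throughout or use a consistent washout, so that differences in continued exposure cannot pass for priming.

Third, express every treated concentration as a ratio to its control. Use independent experiments to estimate the effect and the lead at which the ratio passes through one.

Fourth, assay IL-10, TNF-α and IL-1β in the same supernatants. IL-1β inhibition should weaken with a 12 h lead without becoming enhancement. Before reporting a reversal, verify that simultaneous addition lowered p40 in that experiment.

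Fifth, run each schedule in your IL-10-deficient cells. Their baseline p40 is higher, so compare fold changes between genotypes.

Sixth, treat receptor deletion as a separate question about endogenous interferon. Without added IFN-γ, expect less p40, TNF-α and IL-10, and more IL-1β. That half of your hypothesis needs revising too.

The pretreatment effect rests on little evidence, and its mechanism is unsettled, so redo the series whenever you change dose, stimulus or cell type. Measure IL-12p70 directly if you care about active cytokine, and expect very little unless IFN-γ is present and type I IFN or IL-10 signaling is absent. These cultures cannot show that pretreatment protects mice.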